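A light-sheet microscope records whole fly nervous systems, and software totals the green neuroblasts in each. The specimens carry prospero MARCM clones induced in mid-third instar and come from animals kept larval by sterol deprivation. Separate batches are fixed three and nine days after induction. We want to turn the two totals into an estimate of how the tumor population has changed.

Let N be the tumor neuroblast count and f the fraction expressing GFP. The software reports G = fN, so G₉/G₃ = (f₉/f₃)(N₉/N₃). This tracks population change only if f stays constant. Here f falls, because within roughly a week these neuroblasts turn quiescent-like and many lose GFP, mimicking regression. They retain Miranda, however. Stain for it and obtain N directly by counting all cells in supernumerary Miranda-positive clusters, omitting solitary normal neuroblasts. Report N₉/N₃. Since clustering only suggests shared lineage, verify that G matches N in young clones.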